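A biochemist would naturally assume that an unchanged band on a blot means an unchanged protein. Yet if the antibody recognises forms with one phosphate and with two, a drug can deplete one form, build up the other and leave the band intact. Totals understate change whenever their ingredients don't move together.

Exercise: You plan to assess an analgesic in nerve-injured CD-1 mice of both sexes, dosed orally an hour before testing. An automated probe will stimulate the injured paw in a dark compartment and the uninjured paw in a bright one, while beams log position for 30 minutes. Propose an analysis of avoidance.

Solution: The cohort average is the band, and the sexes are the forms within it. In C57BL/6J mice, this kind of test can work in males yet fail in females, with similar total time in light. That finding is preliminary and unexplained, so in CD-1 mice it is something to check. A sex without avoidance would make the analgesic look weaker than it is.

Measuring the forms separately solves the biochemist's problem, but you must also show that the assay works in each sex. Find each mouse's change in percent time in light between the opening and closing five minutes. Verify that vehicle males and vehicle females each favour darkness but shift toward light. Compare treatments where this holds, and pool only if both pass and behave similarly. For a sex that fails, report the drug effect as inconclusive.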